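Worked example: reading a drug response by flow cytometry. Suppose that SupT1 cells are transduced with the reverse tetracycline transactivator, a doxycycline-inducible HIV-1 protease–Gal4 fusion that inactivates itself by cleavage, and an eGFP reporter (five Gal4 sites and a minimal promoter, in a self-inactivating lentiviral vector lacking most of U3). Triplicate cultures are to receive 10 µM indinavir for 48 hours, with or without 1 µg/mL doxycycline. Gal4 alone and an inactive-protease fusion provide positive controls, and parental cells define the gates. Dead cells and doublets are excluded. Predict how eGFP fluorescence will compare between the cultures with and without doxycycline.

The obvious prediction is that only the cultures given doxycycline become bright. Doxycycline induces the fusion, indinavir prevents its self-cleavage, and intact Gal4 activates eGFP. Without doxycycline, there is little fusion for indinavir to protect.

An integrated reporter can also be transcribed without Gal4, so could background imitate or hide this response? To hide it, basal expression would have to approach the induced level. That is unlikely, because the U3 deletion removes the main viral enhancer and promoter elements, and a minimal promoter is weak. Some integrations near host enhancers may give fluorescent cells, but both groups come from the same transduced population and share them. Doxycycline has no direct means of activating that background, so it cannot explain a difference between the groups. Slight leakage of the inducible fusion would likewise only reduce the fold change.

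The prediction holds. After 48 hours, cultures with doxycycline should show a much larger eGFP-positive fraction and higher fluorescence, approaching the inactive-protease control, while those without it remain at or slightly above parental levels.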